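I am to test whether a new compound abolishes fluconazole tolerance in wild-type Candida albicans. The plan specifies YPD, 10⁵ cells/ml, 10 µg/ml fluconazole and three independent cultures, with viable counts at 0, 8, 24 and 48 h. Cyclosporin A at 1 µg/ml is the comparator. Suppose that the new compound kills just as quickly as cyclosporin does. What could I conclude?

I would be extending the first part of a curve into a period that I hadn't watched. That is risky with anything alive, since an effect can reverse while its cause is still present. I think of zebrafish larvae bathed in a kinase inhibitor: the phosphorylation that it blocks can return within days despite daily redosing, possibly through feedback.

My counterpart to that returning signal would be survivors starting to multiply. If they did, I would have announced the end of tolerance too soon. Nor does matching the comparator reassure me, because fluconazole plus cyclosporin A can itself regrow by 72 h. Brefeldin A looks much the same at 24 h but keeps counts at the detection limit. Nobody has established why, and speed won't tell me which my compound resembles.

So I could claim only similar early killing. To answer the real question, I'll continue to 72 h and add fluconazole plus 15 µg/ml brefeldin A as the sustained benchmark. I'll plate washed cells even from clear cultures, and rank by the drop in viable count at 72 h, requiring three logs before I write "fungicidal".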